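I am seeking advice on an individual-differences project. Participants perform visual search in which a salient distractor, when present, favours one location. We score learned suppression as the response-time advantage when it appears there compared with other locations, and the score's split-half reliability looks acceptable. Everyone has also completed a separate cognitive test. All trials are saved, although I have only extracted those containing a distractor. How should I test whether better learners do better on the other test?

Extract the distractor-absent trials too. Suppression (S) partly reflects how much distractors capture someone's attention, so it inherits capture's relationship with your test (Y). Divide the rare-location trials in two, using one half for S and the other for capture (C), the slowing relative to distractor-absent trials. Regress S and Y separately on C, correlate the residuals, and report this beside the unadjusted correlation.

That acceptable reliability may depend on a handful of people. Re-estimate it, and both correlations, after removing bivariate outliers from the split-half scatterplot. A learning interpretation must withstand both checks.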